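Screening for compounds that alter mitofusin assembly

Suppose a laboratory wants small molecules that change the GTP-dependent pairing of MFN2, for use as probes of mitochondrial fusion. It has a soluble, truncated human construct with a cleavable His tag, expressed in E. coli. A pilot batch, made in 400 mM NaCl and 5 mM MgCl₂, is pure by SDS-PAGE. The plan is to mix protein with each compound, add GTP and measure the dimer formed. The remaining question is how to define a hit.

A hit is defined against the gap between unassembled and assembled controls, so the screen depends on starting with empty monomer. The pilot batch is unlikely to provide it. MFN2 releases GDP slowly and stays paired after hydrolysis, and in conventional buffers it emerges mostly as dimers containing host nucleotide. A compound that blocks new assembly could then appear inactive.

The decisive measure is to withhold magnesium while raising the salt. Magnesium generally secures the nucleotide, and salt may weaken the dimer's ionic contacts. Their individual contributions are unknown, so apply both changes. Work at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol and no magnesium in the first four steps.

1. Break the cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Load the cleared lysate on Ni-NTA, wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute with the imidazole increased to 300 mM.
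3. Add the tag protease and dialyze overnight into 20 mM HEPES and 800 mM NaCl.
4. Remove the protease, return the sample to Ni-NTA in dialysis buffer, and collect the cleaved protein using wash buffer.
5. Finish by gel filtration in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Accept a batch when light scattering shows about 50 kDa and ion-pair reversed-phase HPLC of denatured protein shows no GDP or GTP at 254 nm. Mass alone misses GDP-bound monomers. Longer washing and dialysis in high salt are a sensible but untested response to residual nucleotide.

For controls, hold 50 µM protein with 500 µM nucleotide for two hours at room temperature, matching the compound solvent. GDP should leave monomers and GTP should produce dimers. Call a compound a hit when it reproducibly shifts the dimer fraction beyond the scatter of the GTP controls.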